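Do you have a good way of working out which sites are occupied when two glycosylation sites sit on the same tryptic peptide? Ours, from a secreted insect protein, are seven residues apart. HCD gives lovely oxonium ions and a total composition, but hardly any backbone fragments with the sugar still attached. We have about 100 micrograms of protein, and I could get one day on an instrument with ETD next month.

Assuming these are N-linked sites, I would first try to cut between them with a second protease, which lets your existing HCD method give occupancy and composition at each. Check the intervening sequence for Glu-C, Asp-N or chymotrypsin sites and digest 5 to 10 micrograms. Nearby glycans can hinder cleavage, so if nothing suits, try a short proteinase K digest and identify the overlapping products from their peptide plus HexNAc ions.

In parallel, deglycosylate about 10 micrograms of tryptic digest in oxygen-18 water. Each occupied asparagine becomes aspartate with a 2.988 Da shift, which HCD localises easily. Use PNGase A, because insect glycans can carry core alpha-1,3 fucose, which blocks PNGase F and would leave those forms out of your count. Inactivate trypsin thoroughly first, or it will label the C-terminus too. Include a control without glycosidase to measure spontaneous deamidation, and confirm that the glycopeptides disappear after treatment. Comparing unmodified, singly and doubly labelled peptides gives approximate occupancy, although you lose which glycan was where.

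Use the ETD day if you need to know which glycans occur together, or if the sites resist separation. Reserve about 30 micrograms, and bring a target list with retention times from your HCD runs. Choose EThcD if available, with calibrated reaction times, about 25% supplemental energy and injection times of 200 ms or more. Target charge states of 3+ and above, ideally below m/z 1000, since ETD works poorly at low charge density. Start with about 1 microgram per injection, enriching by HILIC if the signal is weak. Look for c or z ions from cleavage between the sites, and inspect these yourself, because singly occupied isomers can coelute.

If the sites are O-linked, PNGase will not help, so go straight to the second protease and EThcD.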